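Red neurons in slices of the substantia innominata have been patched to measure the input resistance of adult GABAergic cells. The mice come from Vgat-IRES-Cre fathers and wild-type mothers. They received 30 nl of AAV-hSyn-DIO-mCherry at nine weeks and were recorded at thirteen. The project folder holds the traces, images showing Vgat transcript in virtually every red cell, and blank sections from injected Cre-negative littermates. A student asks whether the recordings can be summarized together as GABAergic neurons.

The answer follows from the ways a cell can become fluorescent.

1. Let A be the number of labeled cells that have the intended adult identity. Let D count other cells marked by earlier Cre expression, and let L count other cells marked through leak or current off-target Cre activity. Specificity is then A / (A + D + L).

2. An inherited reporter is present throughout development, and recombination is permanent. D can therefore be large. A Vgat-IRES-Cre cross can mark more than half, and sometimes nearly all, of the basal forebrain's cholinergic neurons. Pooling fluorescent cells would then mix populations, which is why virus is preferred for this driver.

3. The size of the error depends on the driver. With ChAT-Cre in this region, wrongly labeled cells are usually rare, and crosses are about as specific as virus. Either is verified by ChAT immunostaining.

4. A viral reporter can respond only to Cre present after its delivery. These mice inherited no reporter and received theirs at nine weeks, with the usual 30 nl volume and four weeks for expression. Developmental activity had no reporter to switch on, so D is zero and specificity reduces to A / (A + L).

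5. L has to be assessed locally, because labeling differs among labs and animals. The blank Cre-negative sections show that leak is negligible. The transcript images address identity directly: divide the number of red cells containing Vgat by the number of all red cells in the recording region, and look for at least 95%. Virtually complete overlap meets that target.

6. Cells that the virus missed appear nowhere in the ratio, so incomplete coverage does not lower specificity.

The student can go ahead as planned, calculating each input resistance as the steady voltage change divided by the injected current and summarizing the red cells as GABAergic neurons.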